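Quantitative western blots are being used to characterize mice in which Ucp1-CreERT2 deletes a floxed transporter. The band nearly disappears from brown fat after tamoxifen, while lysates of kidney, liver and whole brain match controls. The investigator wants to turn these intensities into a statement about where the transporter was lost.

A band sums contributions from all sampled cells. If recombined cells supplied a fraction f, complete loss leaves relative intensity 1 − f. At f = 0.02, that is 0.98, well within blot noise. For unsampled structures, f is zero. More lysates therefore cannot establish specificity.

Imaging avoids this averaging. Survey a matched Rosa26-tdTomato cross first, including the ventricles, then dissect fluorescent sites for PCR of the deleted allele. Name the choroid plexus in your report, because this driver can recombine in a few cells there. That evidence is thin and does not establish transporter loss.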